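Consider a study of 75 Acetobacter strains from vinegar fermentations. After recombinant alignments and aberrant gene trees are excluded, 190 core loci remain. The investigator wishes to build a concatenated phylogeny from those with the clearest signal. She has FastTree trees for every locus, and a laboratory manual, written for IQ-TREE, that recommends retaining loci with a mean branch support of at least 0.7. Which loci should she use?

A gene tree's supports reflect both the sequences and the software that evaluates them. FastTree's SH-like supports substantially exceed IQ-TREE's SH-aLRT supports, so the manual's threshold could retain nearly every locus, including weak ones.

The investigator should rebuild the trees using `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` and retain loci whose internal supports, zeros included, average at least 70 out of 100. Using FastTree requires a separate threshold, calibrated against IQ-TREE on a sample and confirmed on other loci, because the difference is poorly characterized beyond closely related bacteria.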